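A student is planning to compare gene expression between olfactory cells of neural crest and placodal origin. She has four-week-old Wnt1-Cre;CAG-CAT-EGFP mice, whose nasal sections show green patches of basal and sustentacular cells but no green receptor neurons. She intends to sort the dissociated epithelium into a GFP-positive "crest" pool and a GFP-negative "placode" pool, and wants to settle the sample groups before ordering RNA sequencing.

**1. Can the negative pool be called placodal?**

Not yet. With Wnt1-Cre or P0-Cre, CAG-CAT-EGFP can mark neighbouring cells while leaving postnatal receptor neurons dark, although P0-Cre with ROSA26-lacZ marks some of those neurons. Her comparison could misassign them and mistake neuronal genes for a placodal signature.

**2. What must precede sequencing?**

She should cross both drivers to ROSA26-lacZ and compare it with EGFP by antibody staining, using OMP to identify neurons and Cre-negative tissue to set thresholds. Any sorting reporter, such as ROSA26-YFP, needs two checks. It must recombine with a control Cre acting at her driver's stage. After germline recombination, it must also label nearly 100% of each cell type at four weeks. Laboratories report mixed results, so she needs these checks in her own mice.

**3. How should she then define the groups?**

She should compare labelled and unlabelled cells within each cell type that passes both checks. Elsewhere, unlabelled cells have unknown ancestry. Calling positives crest-derived also requires agreement between drivers and a check for local Cre expression.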